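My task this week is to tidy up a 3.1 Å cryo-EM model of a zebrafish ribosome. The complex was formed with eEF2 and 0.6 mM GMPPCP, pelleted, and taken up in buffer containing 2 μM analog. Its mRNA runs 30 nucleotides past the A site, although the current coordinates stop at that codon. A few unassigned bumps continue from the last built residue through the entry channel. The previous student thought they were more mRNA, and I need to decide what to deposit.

I should extend the mRNA into the density, as the student proposed. I would try GMPPCP first if a shortened message had left the channel vacant and an isolated, nucleotide-sized blob were sitting there, since a concentrated assembly reagent may survive pelleting in such a site. Here the message is long enough to fill the channel, and the density continues from its chain. RNA is the natural first candidate.

I will work in this order.

1. I will confirm the register from the codon-anticodon pairing and our construct, because an error at the anchor would shift every residue I add.

2. I will follow the path in both sharpened and unsharpened maps. Sharpening can break a mobile strand into beads, so the smoother map is useful for judging connectivity.

3. I will superpose a related ribosome with a long message, using the small-subunit RNA for alignment. That gives me a guide to the route, although my own density decides the placement.

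4. I will add residues one at a time toward the 3′ end, placing phosphates in the backbone peaks and bases where there is density for them. I will check that I am not taking density belonging to neighboring protein side chains or ions.

5. I will refine with RNA geometry restraints against one half-map and assess the new segment against the other. Then I will inspect clashes, sugar puckers and backbone conformations.

6. I will stop where the trace becomes uncertain. The downstream end extends into solvent, so I do not expect to see all 30 nucleotides, and any doubtful bumps can stay unmodeled.

In the deposition I will identify the segment as downstream mRNA and note where base identities come from the construct rather than from resolved features. Nothing here calls for a new preparation without GMPPCP, so I can start building today.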